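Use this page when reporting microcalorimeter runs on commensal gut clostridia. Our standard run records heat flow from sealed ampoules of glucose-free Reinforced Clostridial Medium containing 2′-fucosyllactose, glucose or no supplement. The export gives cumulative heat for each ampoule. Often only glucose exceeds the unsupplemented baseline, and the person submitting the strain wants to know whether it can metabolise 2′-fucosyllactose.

1. Repeat negatives for 48 hours in yeast-Casitone medium alongside the original, each with its own controls. The broth can mask oligosaccharide use even when glucose releases ample heat.
2. Assay leftover sugar and acids, because heat does not identify what was consumed. Substrate loss with extra fermentation in either medium establishes use.
3. Before trying more media, check any GH95 fucosidase carrier for both a secretion signal and a fucosyllactose transporter. Either lets enzyme reach sugar, making the medium suspect.
4. Report the conditions, since evidence for masking is narrow and negatives may persist.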